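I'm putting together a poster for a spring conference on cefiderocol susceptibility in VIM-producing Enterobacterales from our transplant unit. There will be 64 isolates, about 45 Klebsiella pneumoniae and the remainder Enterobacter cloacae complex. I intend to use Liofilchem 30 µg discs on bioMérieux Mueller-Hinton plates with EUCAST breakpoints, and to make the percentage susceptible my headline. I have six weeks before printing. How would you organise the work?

Reserve most of that time for MICs, and get one for every isolate that is not clearly susceptible by disc. In collections like yours, these discs and plates indicate much more resistance than the UMIC microdilution kit does. Expect around nine in ten isolates within the area of technical uncertainty (ATU) to be susceptible by the kit, and around three quarters of those below it. Retesting the ATU alone could leave your headline some 30 percentage points lower.

1. Choose your route. You can run microdilution on all 64, or screen with discs and accept the clearly susceptible zones. Screening saves little if few isolates give such zones.
2. Obtain iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, and include E. coli ATCC 25922 as your control.
3. Inoculate at 5 × 10⁵ CFU/mL, then incubate in air for 18 ± 2 hours at 35 ± 1°C.
4. Record the first well with a button smaller than 1 mm or just a faint haze. If you use a kit, follow its reading instructions.
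5. Check the current EUCAST table, and call MICs of ≤2 mg/L susceptible and higher ones resistant. Some small zones will prove resistant both ways, so don't adjust your count by an expected fraction.
6. Look at 20–30 isolates from below the ATU, or as many as you have. If several are susceptible by a kit, send a few for reference MICs early, as it remains possible that the kit underestimates them. Stay with it if they agree, and move to reference microdilution if they don't.
7. Add the clearly disc-susceptible and MIC-susceptible isolates, counting each once, and divide by 64.

If the abstract is due while some disc resistance is still unconfirmed, describe its figure as a provisional lower estimate. On the poster, print the completed rate with the testing method beside it.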